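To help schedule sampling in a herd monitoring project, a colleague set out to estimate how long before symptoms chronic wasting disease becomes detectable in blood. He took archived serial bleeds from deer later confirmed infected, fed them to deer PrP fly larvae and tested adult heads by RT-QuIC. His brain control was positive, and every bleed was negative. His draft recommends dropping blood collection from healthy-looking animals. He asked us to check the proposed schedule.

Data like these arise when a readout that works for brain is applied to blood. In PrP flies, infected brain produces seeding, faster climbing loss and earlier death. Infected blood produces the last two without detectable seeding, perhaps because its prions are scarce or propagate differently. His negatives are therefore expected whether or not the bleeds were active, and they cannot justify the schedule. He should rebuild the timeline as follows.

First, he should assign every bleed to PrP flies and to non-PrP flies with the same driver. Controls are buffer, uninfected blood and confirmed infected blood, matched for anticoagulant, fraction and storage. Neither brain nor brain-spiked blood can serve as the blood positive.

Next, he should add 250 microlitres of each, diluted 1:100 in buffered saline, to food holding third-instar larvae, and transfer emerging adults to clean food at 25 °C.

As they age, he should repeatedly test three vials of 15 age-matched, mated females per condition. The index is (N + top − bottom)/(2N), where N is all flies and top and bottom are counts in fixed zones a fixed time after tapping down. Each vial yields one slope against age. Deaths are recorded three times weekly and compared with uninfected-blood controls by log-rank test.

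A bleed is presumptively positive if it causes significantly steeper decline than uninfected blood in PrP flies only, with shorter survival as support. No effect means not detected. Failed controls, conflicting climbing and survival, or harm to both genotypes require a repeat. The minimum slope difference and follow-up should be fixed using known donors and checked on a separate blinded panel.

To corroborate positives, he should feed head homogenate from 40-day-old flies to fresh PrP larvae, expecting transfer only from PrP flies. Independent confirmation in donor material is also needed, since this toxicity has not been proved to be prions.

Only then can each deer's earliest positive bleed inform the schedule. Blood may register within a few months of infection, but early effects are weaker and the evidence rests on few donors.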